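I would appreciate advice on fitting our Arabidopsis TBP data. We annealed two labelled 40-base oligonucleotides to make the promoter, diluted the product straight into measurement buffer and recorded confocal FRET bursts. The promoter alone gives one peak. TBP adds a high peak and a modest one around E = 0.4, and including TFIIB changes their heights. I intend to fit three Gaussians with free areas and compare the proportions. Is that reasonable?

Yes, go ahead with that fit. A peak in this range needs special handling when it turns out to depend on having both protein and a DNA origami carrier in the sample. Your promoter is just two annealed strands in solution, so that source of background is absent. Holding the middle area constant would only hide changes that you want to measure.

Process all the samples with the same burst criteria and normalise the histograms. Use the promoter alone to establish the unbent position and width. Then fit the TBP samples, with and without TFIIB, allowing all three areas to vary. Calculate each proportion as A_i/(A_low + A_middle + A_high), look over the residuals, and judge the effect of TFIIB against the scatter between independent repeats.

Keep the population at 0.4 in your results, since a real bent complex can lie there. If you later want to assign it a structure, check whether binding alters the dyes and whether molecules switch states while crossing the focus, as you would for any new FRET peak.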